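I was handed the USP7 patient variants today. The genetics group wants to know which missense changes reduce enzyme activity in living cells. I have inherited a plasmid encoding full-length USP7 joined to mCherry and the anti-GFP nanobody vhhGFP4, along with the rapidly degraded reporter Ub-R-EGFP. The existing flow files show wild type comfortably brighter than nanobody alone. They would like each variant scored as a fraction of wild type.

The natural first move is to put every variant into this plasmid and compare brightness. But what would a variant with no activity look like? Held by such a tight nanobody, dead USP7 can rescue the reporter nearly as well as wild type, and better than nanobody alone. I could end up calling a null variant normal. Subtracting the true background would leave me almost nothing to measure.

So my main job is to loosen the binding until rescue requires catalysis. I will introduce R35Q into vhhGFP4, checking that I have the arginine just ahead of the conserved framework 2 tryptophan, and follow it with mCherry and USP7. I can afford to lose roughly half the rescue. I will hold E103Q in reserve as a separate mutant, since combining them loses the benefit of recruitment.

For each nanobody I need wild-type, catalytically dead and enzyme-free versions. Expression will differ, so I will bin transfected cells logarithmically by mCherry and fit a four-parameter logistic curve to mean EGFP versus mean mCherry. I will set an EGFP threshold from untransfected cells and interpolate M, the mCherry needed to reach it. Each score is M(wild type)/M(test).

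I want the tether with strong wild-type signal and the widest gap from dead enzyme. If dead stays bright, I weaken further. If wild type looks untethered, I have overshot. FT671 should also dim the cells before I clone the panel.

Should they want drug sensitivities too, I will make stable pools, titrate for 16–24 hours, fit EGFP relative to untreated cells for IC50 values, and counterscreen with another tethered deubiquitinase.

The design rests on truncated enzymes in 293T cells, so my full-length dead control is essential. I must also tell the geneticists that this reporter reads K48-linked chains and bypasses natural substrate recognition. A variant that only disrupts substrate binding could score normally.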